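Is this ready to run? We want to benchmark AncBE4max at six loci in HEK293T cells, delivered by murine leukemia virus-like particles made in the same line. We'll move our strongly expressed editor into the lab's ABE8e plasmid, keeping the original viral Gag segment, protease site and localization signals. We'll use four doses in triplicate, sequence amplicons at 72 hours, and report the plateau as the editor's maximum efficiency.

Your benchmark rests on parts that have each been proven in a different context. Joined into one polypeptide, they share one rate of production, and an inherited segment can drag down an otherwise abundant protein.

Your inherited segment is Gag. Its record with ABE8e says little, since so fast an enzyme may tolerate sparse loading. Nor will the plateau protect you, because the helper makes particles regardless of cargo, and these could saturate uptake. Your reported maximum might be severalfold too low at some loci.

So add one arm first. The native Gag coding sequence can limit AncBE4max packaging, and human codon optimization roughly doubles the editor in a preparation, though the reason isn't established. Recode only the fusion's Gag, preserving its amino acids, and leave Gag-Pol alone. Produce the two versions side by side, and measure editor and p30 by ELISA, so that their ratio separates fuller particles from more particles. Run your four doses with each, compare locus by locus at a matched dose, and report each efficiency as belonging to its formulation.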